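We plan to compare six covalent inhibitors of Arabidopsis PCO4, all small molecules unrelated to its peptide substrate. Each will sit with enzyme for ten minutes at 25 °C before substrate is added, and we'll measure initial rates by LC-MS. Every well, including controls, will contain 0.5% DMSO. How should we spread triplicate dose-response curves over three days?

Solvent effects are the usual worry, but your DMSO is matched throughout.

Letting an enzyme meet a ligand ahead of substrate can change the activity that you then measure. With PCO4, unreactive substrate mimics can raise rates several-fold and conceal inhibition, probably by leaving an active conformation behind, which is why they're added together with substrate. That concern rests on imitation of the substrate, however, and your compounds don't imitate it. Their covalent chemistry takes time, so keep the preincubation.

Run one complete curve for every compound each day, with fresh enzyme dilutions and that day's vehicle controls. Vary the compound order between days, and stagger the starts so that every well gets exactly ten minutes. Fit each day separately, and report the IC50 values with their spread and the preincubation time.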